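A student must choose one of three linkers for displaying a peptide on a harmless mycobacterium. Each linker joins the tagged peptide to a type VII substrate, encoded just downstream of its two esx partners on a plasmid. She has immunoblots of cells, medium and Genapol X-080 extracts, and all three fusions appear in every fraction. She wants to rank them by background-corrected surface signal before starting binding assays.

**1. The usual background strain is a secretion motif mutant, which may remain fully extractable. How could that spoil her ranking?**

Release and extractability can have different requirements, so the mutant may vanish from the medium while its extract band stays as strong as ever. Subtracting that band would push a good fusion toward zero, leaving her to rank noise.

**2. What should supply the baseline instead?**

She should remove both esx genes from each plasmid, preserving the promoter, ribosome-binding site and entire tagged fusion, including its motif. This can empty both medium and extract while production continues. Each fusion is then compared with its own validated deletion.

**3. What must she verify before ranking?**

Because the evidence for this control is thin, she should blot cells, medium, extract and extracted pellet for every strain. Each deletion needs a clear cellular band, though no buildup, and none in medium or extract. A lysis marker should exclude leakage, and a native surface protein should confirm extraction. Finally, she should immunostain intact bacteria, since an extractable peptide may be inaccessible.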